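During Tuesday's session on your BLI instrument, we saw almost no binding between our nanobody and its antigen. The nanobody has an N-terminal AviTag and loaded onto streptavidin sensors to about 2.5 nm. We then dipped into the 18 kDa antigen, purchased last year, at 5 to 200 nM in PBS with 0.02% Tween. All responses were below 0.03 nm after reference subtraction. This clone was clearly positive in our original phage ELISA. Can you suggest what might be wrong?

My best bet is the antigen, which may have deteriorated or may differ from the form you panned against. Repeat the ELISA with this vial and your purified nanobody, adding a competition with soluble antigen. If the original phage also fails, replace the antigen. Binding without competition suggests an epitope exposed only by coating.

Next is obstruction, since the N-terminal AviTag sits near the binding loops and 2.5 nm is heavy loading. Load to 0.5 to 1 nm, and also try immobilizing the antigen instead. If only that works, move the tag to the C-terminus.

Finally, phage ELISA can flatter weak binders, so extend the series to 2 to 5 µM, adding 0.1% BSA and an unloaded reference sensor. Check Tuesday's raw traces too, as sticky references can mask binding.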